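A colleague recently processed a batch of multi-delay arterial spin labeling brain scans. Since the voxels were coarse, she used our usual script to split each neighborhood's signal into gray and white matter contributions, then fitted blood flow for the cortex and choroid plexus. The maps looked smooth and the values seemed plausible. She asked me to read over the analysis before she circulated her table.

The table needs a rerun with cerebrospinal fluid (CSF) as a third compartment. Her script assumes that fluid has no difference signal, yet labeled water reaches it at ordinary delays and decays slowly there. Most gets counted as gray matter. She should expect cortical signal to be about a tenth too high and plexus signal about 30% too high, although the evidence for those sizes is limited.

After fitting and subtracting the arterial component, she should regress each delay's difference signal on the gray, white and CSF fractions within 5×5 voxel windows, without an intercept. The gray coefficients then go into her kinetic fit. The same coefficient serves for the plexus, provided the segmentation calls it gray matter and her region includes the adjacent fluid.

Comparing old and new maps should show reductions chiefly beside sulci and ventricles, with little change in nearly pure gray matter. The fluid coefficient should stay out of the table. It also collects signal from arteries crossing those spaces, so it cannot quantify blood–CSF exchange.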